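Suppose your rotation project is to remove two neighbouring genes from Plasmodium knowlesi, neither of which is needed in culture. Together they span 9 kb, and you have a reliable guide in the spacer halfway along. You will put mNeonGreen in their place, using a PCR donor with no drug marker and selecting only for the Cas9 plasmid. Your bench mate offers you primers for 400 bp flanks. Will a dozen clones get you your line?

They might, but you can improve your odds cheaply by making those arms 800 bp. Each sits 4.5 kb from the break, and out there, doubling the homology takes you from something like 15% edited to something like half. A dozen clones is then plenty. Do that before you reach for another guide. Why is distance so forgiving? Probably because these parasites lack canonical end joining, so those that are cut mostly repair from your donor or disappear. The numbers are only lightly supported, so count your green parasites after recovery, before you plate.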